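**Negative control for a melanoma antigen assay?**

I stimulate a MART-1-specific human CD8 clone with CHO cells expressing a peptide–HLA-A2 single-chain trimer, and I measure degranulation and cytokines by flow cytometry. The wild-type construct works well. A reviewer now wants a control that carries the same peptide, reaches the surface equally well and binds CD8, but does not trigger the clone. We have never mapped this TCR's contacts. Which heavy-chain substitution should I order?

**Best answer**

Order V152E, which changes valine 152 in the α2 helix to glutamate. It can silence unrelated A2-restricted TCRs while preserving surface expression and CD8 function.

A literature search will probably point you to K66A. However, hotspots mapped with other peptides transfer unreliably, and T cells are sensitive enough to respond to a ligand that is only partly impaired. K66A can also lower trimer expression even though the peptide is tethered, possibly by weakening peptide binding. Your control could end up both stimulatory and mismatched in density.

Here is how I would proceed.

1. Make V152E in the MART-1 trimer, counting from the first residue of the mature heavy chain. If money allows, make other helix substitutions too. Keep the cognate peptide in all of them, or there will be no recognition to lose.
2. Transfect CHO cells transiently and coculture them with your clone for about three hours, alongside wild-type and untransfected cells.
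3. Measure CD107a, IFN-γ and TNF. Keep a mutant only if all three fall to the untransfected background.
4. Repeat the assay with stable clones sorted for high HLA-A2 levels that match wild type. If you check peptide display with a TCR-like antibody, include an irrelevant-peptide trimer, because such antibodies can cross-react at high density.
5. Put the mutation in a nonstimulatory trimer and coexpress it with a little wild-type MART-1 trimer. A stronger response than the agonist gives alone shows that CD8 function survives.

Don't fall back on D227K/T228A. It removes the CD8 binding your reviewer wants, and activation returns when nonstimulatory HLA-A2 on the same cell supplies that binding.

Do run the checks, since support for V152E covers only two specificities in CHO cells and rests on activation rather than binding measurements. Residue 152 also borders the groove, so your peptide's conformation may change.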